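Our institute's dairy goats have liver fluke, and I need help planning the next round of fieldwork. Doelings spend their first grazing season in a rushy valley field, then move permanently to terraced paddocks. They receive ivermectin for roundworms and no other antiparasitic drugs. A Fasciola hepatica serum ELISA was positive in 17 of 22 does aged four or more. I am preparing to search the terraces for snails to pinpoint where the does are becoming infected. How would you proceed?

Establish first whether the terraces transmit anything. Ivermectin does not kill liver flukes, which can survive for years in goats. Valley infections could therefore account for most of your positive does.

1. List everywhere each age group has grazed, along with any fresh forage it was fed.
2. Before the grazing season, bleed yearlings, young does and old does. Use an assay validated for goats, and express each corrected optical density as a percentage of the corrected positive control.
3. Compare these values across ages alongside coproantigen results or egg counts. Declining antibodies and sparse shedding would favour old infection. High values throughout would raise suspicion of reinfection, although long-lived flukes could also produce them. This reading comes from limited cattle evidence and needs checking in goats.
4. Most importantly, graze seronegative, uninfected goats solely on the terraces. Retest their blood in late autumn and their faeces in winter or spring, since antigen and eggs appear after antibodies.

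New infections would justify control on the terraces. If these goats stay negative, focus prevention on the valley, arrange treatment for infected does, and repeat after a very wet season. An empty snail search would offer little reassurance.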